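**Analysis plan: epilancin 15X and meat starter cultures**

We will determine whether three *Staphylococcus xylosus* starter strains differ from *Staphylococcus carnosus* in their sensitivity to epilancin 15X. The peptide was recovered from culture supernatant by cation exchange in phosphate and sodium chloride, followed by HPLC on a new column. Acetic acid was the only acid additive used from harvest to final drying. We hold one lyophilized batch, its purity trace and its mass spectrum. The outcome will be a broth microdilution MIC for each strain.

Epilancins can give misleadingly high MICs after contact with trifluoroacetic acid, because trifluoroacetate remains on their basic groups after drying. Such material needs at least three lyophilizations from 2 mM HCl. This batch came from culture and was chromatographed with acetic acid, so it has no trifluoroacetate to remove. Exchange would cost days and some peptide, and we will use the powder directly.

1. We will check the existing trace and spectrum for purity and the expected intact mass.
2. We will dissolve the solid in sterile water and measure the peptide concentration, since powder weight includes counterions and moisture.
3. We will prepare twofold dilutions in brain-heart infusion broth, covering final concentrations from 20 to about 0.01 µM. Every plate will include peptide-free growth controls and uninoculated blanks.
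4. We will inoculate to 10⁵ CFU/mL and incubate at 37 °C for 18 hours. All four strains will be tested together on three separate days, using fresh cultures and the same stock.
5. We will accept plates whose growth controls are turbid and whose blanks are clear. The MIC will be the lowest concentration without visible growth. Endpoints outside the series will be recorded as bounds.
6. We will compare the *S. carnosus* value with the benchmark of about 0.16 µM, treating this as a rough guide because it refers to the chloride salt. A large departure will prompt checks of stock concentration, inoculum and peptide integrity.
7. We will report each strain's median MIC and range, along with its ratio to the *S. carnosus* median. A single twofold difference will be treated as normal assay variation.

Larger differences that recur across days will be interpreted as differences in strain sensitivity under these conditions. The report will state the purification solvents so that readers know which salt was tested.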